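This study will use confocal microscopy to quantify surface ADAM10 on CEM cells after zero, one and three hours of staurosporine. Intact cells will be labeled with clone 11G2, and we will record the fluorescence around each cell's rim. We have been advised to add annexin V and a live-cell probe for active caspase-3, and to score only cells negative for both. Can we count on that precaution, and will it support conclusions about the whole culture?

We can count on it for the healthy cells, where 11G2 remains a suitable stain. It excludes early apoptotic cells that a viability dye would admit, but it tells us nothing about their ADAM10. By about three hours, nearly all apoptotic CEM cells will be 11G2-negative even as ADAM10-dependent CD43 shedding rises. A dark rim could mean either hidden or absent protein.

To cover those cells, we will label a parallel aliquot with a knockout-validated antibody against an extracellular site outside the disintegrin domain, where 11G2 binds. Both stains will precede fixation. As no substitute is established, we will compare the antibodies in dye-excluding cells, calculating (apoptotic rim signal − apoptotic background) / (live rim signal − live background) for each.

If only the 11G2 ratio drops, we will favor masking and try the second antibody for the time course. If both drop, we will sort intact cells by annexin V, surface-biotinylate equal numbers on ice, and blot the streptavidin-captured material for mature ADAM10. We will report surface loss only if that band also weakens.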